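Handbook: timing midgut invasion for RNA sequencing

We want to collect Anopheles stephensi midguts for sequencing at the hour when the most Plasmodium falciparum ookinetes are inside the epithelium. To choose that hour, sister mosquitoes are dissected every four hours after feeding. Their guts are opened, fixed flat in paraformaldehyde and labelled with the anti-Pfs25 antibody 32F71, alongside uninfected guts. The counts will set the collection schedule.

Antibody 32F71 apparently misses paraformaldehyde-fixed ookinetes, so these counts could stay at zero throughout invasion.

1. Stain known positive bloodmeal ookinetes both unfixed and fixed. Uninfected guts look blank whether or not detection works.
2. Choose the hour from complete, Giemsa-stained series of 2 µm sections, starting around 28–32 hours. These locate ookinetes without the antibody. Any sheet stain needs separate validation.
3. Reserve 32F71 for unfixed whole guts at 56–62 hours (early oocysts) or acetone-fixed smears (bloodmeal stages), where it binds. Neither preparation shows invasion in progress.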